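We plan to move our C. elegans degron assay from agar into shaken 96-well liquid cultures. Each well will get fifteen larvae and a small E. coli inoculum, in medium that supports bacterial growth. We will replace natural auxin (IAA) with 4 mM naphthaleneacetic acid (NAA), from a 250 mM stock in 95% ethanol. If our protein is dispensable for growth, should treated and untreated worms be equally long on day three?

Your wells must generate their own food while exposed to the additive. Whenever supply is left to look after itself, a recipe change can reduce it, and the organism takes the blame. Pichia yeast in diluted salts can look like a poor producer because its secreted protein is degraded, possibly because automatic ammonia dosing fails to maintain enough nitrogen.

You are relying on bacterial multiplication much as that process relies on dosing. If it lags, treated worms could be shorter, and a dispensable protein would appear necessary.

Changing to NAA offers no assurance. On agar at 4 mM, ethanol stocks of both NAA and IAA give poorer lawns than water-dissolved K-NAA, the potassium salt. So form and solvent matter even when the active ion is identical. This observation is qualitative and its cause unknown, and in liquid I can only suspect it.

Check by following bacterial density in worm-free wells containing plain medium, 1.52% ethanol, or each auxin preparation. If densities diverge, provide equal amounts of concentrated bacteria. Then pilot K-NAA and IAA on worm length, with matched solvent and untagged controls. They can produce different phenotypes and neither is dependably better, so try both before accepting equal lengths as evidence that the protein is dispensable.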